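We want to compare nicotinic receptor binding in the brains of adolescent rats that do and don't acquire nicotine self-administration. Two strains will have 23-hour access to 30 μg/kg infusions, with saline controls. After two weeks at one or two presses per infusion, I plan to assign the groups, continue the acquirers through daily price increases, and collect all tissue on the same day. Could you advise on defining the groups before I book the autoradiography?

Your non-acquirer group could contain heavily exposed rats that would have qualified later. Some adolescents take considerable nicotine at low requirements without reliably preferring the active lever, then discriminate during escalation. Counting them narrows the acquisition gap between spontaneously hypertensive and Wistar rats, so the rule could also affect your groups' strain composition.

First choose a substantial-intake cutoff and a window for scoring escalation. Neither is established, but the saline limit below gives you a starting cutoff to adjust.

Over the latest three consecutive training sessions, pass rats averaging at least 2:1 active to inactive presses, with mean infusions above the upper 95% confidence limit of the saline mean. Continue those rats and the high-intake animals that miss only the ratio. Record any of the latter that reach 2:1 as late acquirers.

Then compare binding twice, placing late acquirers first with the failures and then with the acquirers. Don't assume the second grouping is truer, since only failures were given another try. Present both comparisons with their group counts, and plot binding against total nicotine intake for every animal.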